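At micromolar doses, the plant hormone abscisic acid can still trigger a receptor that has been engineered to answer to a different chemical. The altered pocket probably keeps some of its old affinity, so two supposedly independent switches interfere. Redesigning a molecule to avoid an interaction may merely weaken that interaction.

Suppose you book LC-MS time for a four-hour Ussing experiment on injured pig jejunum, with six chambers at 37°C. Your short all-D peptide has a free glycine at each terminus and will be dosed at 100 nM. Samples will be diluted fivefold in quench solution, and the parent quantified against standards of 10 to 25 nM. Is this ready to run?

Those standards leave room for only a halving, so they rely on the redesign having nearly abolished digestion. As the receptor still admits its hormone, your peptide can still be a peptidase substrate, though for its own reason: glycine has no D form, and adjacent D-residues need not shield it. Your final samples could be unquantifiable. Lowering the dose helps with the receptor, but would only make this worse.

We would revise the method first. Allow for a half-life only about twice the L form's, or 80 minutes if that is unknown. This leaves about 12 nM, or 2.5 nM after quenching, so extend the standards down to 0.2 nM. Add fragments trimmed from one end, the other and both, since N-terminal loss may replace C-terminal loss as the main route. Not every lab sees such rapid decay, so send us a pilot series covering the first 160 minutes before booking the full run.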